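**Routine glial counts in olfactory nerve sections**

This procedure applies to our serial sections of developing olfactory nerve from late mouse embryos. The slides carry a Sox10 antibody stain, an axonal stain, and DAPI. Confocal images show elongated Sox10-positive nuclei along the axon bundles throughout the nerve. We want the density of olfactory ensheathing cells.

A hasty count would miss most ensheathing cells in larval Xenopus, where even enhanced sox10-GFP shows only a few round, unidentified, mostly superficial cells, and vimentin reveals about 300 fusiform ones. Here we detect endogenous Sox10 in mouse, an established marker, so count as usual.

1. Glance over each batch for labeling along the bundles, because marker results vary among labs.
2. Outline the nerve using the axonal stain, to exclude neighboring tissue.
3. Count Sox10-positive nuclei, since each represents one cell.
4. Divide by the outlined area, so that equally thick sections are comparable.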